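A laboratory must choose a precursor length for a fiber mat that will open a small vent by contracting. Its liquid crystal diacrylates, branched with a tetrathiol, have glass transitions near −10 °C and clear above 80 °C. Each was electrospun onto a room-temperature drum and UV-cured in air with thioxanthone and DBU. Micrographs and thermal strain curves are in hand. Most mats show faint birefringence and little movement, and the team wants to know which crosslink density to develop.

Ranking these mats as they stand could reject a good formulation merely because it gelled too late. Load-free contraction requires alignment locked into the network, so each strain curve reflects curing as well as composition.

As a simple model, let a fiber land with order S₀, relax with time constant τ, and gel after time t. It retains roughly S = S₀ exp(−t/τ). Fusion likewise proceeds until gelation. Cooling lengthens τ, but it also lengthens t, and their ratio decides the outcome. Warming helps whenever it shortens t by the larger factor. That appears possible here, since heat can accelerate propagation, mobilize reactive ends and lessen oxygen inhibition. This mechanism is inferred and the gain is unquantified, so check it before ranking anything.

1. Respin with the drum surface near 50 °C, below each uncured clearing point, alongside otherwise identical unheated runs. This is the essential step.
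2. Support rapid curing with 8–16% thioxanthone and 12–20% DBU relative to oligomer mass, and 0.4 W/cm² at 365 nm.
3. Wash in dichloromethane. Select the condition that preserves both fiber outlines under electron microscopy and birefringence under polarized light.
4. Calculate R = 2 × (moles of tetrathiol)/(moles of diacrylate), keeping it below 0.5. Two moles of diacrylate then carry 4 − 4R unreacted ends and R branch points, totaling 4 − 3R moles of junctions. Dividing by mass gives the theoretical density, (4 − 3R)/(2Mn + RM), where Mn and M are the precursor and tetrathiol molar masses in g/mol. Multiply by 1,000 for mmol/g.
5. Scan precursor lengths around roughly 1 mmol/g as a provisional guide. Much looser networks tend to lose alignment, while much denser ones barely move.
6. Choose by reversible strain in load-free thermal cycling, and confirm orientation by X-ray scattering.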